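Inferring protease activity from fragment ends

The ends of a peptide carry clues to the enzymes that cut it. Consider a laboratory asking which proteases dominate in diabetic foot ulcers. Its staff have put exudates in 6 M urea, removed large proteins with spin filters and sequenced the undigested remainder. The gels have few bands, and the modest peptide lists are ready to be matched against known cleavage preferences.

Cleavage analysis inherits every loss made during sample preparation. With only urea present, many peptides fail to reach the filtrate, and their cut sites drop out of the data. An active protease could thus appear unimportant.

Before matching any ends, go back to the stored exudate. Treat equal aliquots with 6 M urea, with urea plus 0.05% RapiGest, and with urea plus 0.1% trifluoroacetic acid. The additives must go in ahead of filtration. Incubate for 30 minutes at room temperature, pass through 30 kDa filters, and examine each product by silver staining and LC-MS/MS. Expect the additives to give more bands and identifications. Support for these conditions is still slim, so let this comparison establish the gain in your own exudate.

Prepare every ulcer sample again in the buffer with the highest unique peptide count, and search without enzyme specificity at a 1% false discovery rate. Only then tabulate cleavage sites. Even duplicates may share little more than half their peptides, so replicate both extraction and injection before treating a site as missing.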